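A small tracer injection beneath the cortex of a mouse pup labels many neurons with descending axons, but almost none of the earliest-born group. Calling all unlabelled cells forebrain-projecting can then reverse the apparent birth order. Whenever a tool's misses cluster in one subgroup, its limits can pass for biology.

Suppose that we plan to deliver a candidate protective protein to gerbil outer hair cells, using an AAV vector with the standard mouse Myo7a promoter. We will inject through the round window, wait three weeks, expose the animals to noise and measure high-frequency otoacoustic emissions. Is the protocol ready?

The vector, like the tracer, is trusted to reach every subgroup. High-frequency emissions depend on basal outer hair cells, so missing those would make a useful protein appear worthless.

There is reason to suspect this. In mice, the promoter mirrors only the canonical isoform, being strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, which probably use another start site. Viral versions are inconsistent in outer hair cells, and gerbils need their own check. Substitute a candidate such as Myo15 regulatory elements, and run a reporter pilot with the same capsid and interval. Score inner and outer hair cells separately in every turn, normalised to MYO6, and require broad basal outer hair cell expression before any noise exposure.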